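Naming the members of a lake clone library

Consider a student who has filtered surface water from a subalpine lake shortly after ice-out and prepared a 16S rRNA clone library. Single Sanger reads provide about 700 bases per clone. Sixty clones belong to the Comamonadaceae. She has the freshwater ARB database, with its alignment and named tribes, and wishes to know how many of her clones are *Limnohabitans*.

It is tempting to slot the clones into the supplied alignment and copy the closest label. Yet only a handful of bases distinguish these genera, and a few misaligned columns among the references can outweigh them. High bootstrap values offer no protection, because resampling draws on those same columns. The references must therefore be analysed afresh.

**Assemble the neighbours.** Take references from across each candidate tribe, together with nearly complete sequences from cultures of *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other adjacent genus. Leaving out a genus hides any references that really belong beside it.

**Align everything again.** This is the essential step. Remove existing gaps and run references and clones through MAFFT as one set. Correcting the entire alignment against predicted rRNA helices is an alternative.

**Test stability.** Choose a model from the data, such as GTR+Γ+I, and compute maximum likelihood and Bayesian trees. Do the same for the supplied alignment, and again with all sequences cut to the clones' 700 bases. Believe the groups that, once realigned, keep their support regardless of length.

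**Inspect the tribes.** If a tribe's references separate, follow each clone to its own branch. Lhab-A2 deserves particular attention, since it appears to unite a *Limnohabitans* lineage, LimD, with one related to *Polaromonas*. Counting the whole tribe can inflate *Limnohabitans*.

**Read the signatures.** Where coverage permits, look for the R-BT065 and Rho-BAL47 probe targets. LimD carries both, while the *Polaromonas* relatives lack both. LimA (Lhab-A3) belongs to *Limnohabitans* despite lacking R-BT065, so that absence alone is inconclusive.

**Assign conservatively.** A genus name requires stable placement and no conflicting signature. Otherwise, give the family and database label, as for the unresolved Lhab-A4. Habitat cannot break a tie, because mountain lakes can hold both Lhab-A2 lineages.

LimD was defined solely from environmental sequences, and difficulties in this one family do not make automatic alignments generally superior to curated ones.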